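A hasty reader would take a negative PCR on undiluted sheep nasal DNA as the strongest evidence against mycoplasma carriage. Yet those extracts can inhibit amplification, possibly through their abundant background DNA, and diluting tenfold can uncover carriers. The general point I take from this is that more sample also means more of whatever obstructs the test.

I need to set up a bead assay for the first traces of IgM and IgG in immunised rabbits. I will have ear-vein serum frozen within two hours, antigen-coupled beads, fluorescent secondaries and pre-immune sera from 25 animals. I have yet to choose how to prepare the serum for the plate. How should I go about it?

Hunting for traces tempts me to load concentrated sample, just as with the swabs. Antibody is my target, and complement, kept active by quick freezing, is the possible obstruction. It would make early bleeds look negative and the rabbits look slow.

In mice, complement can take signals down two- to tenfold. The comparison with swabs breaks at the remedy, because dilution brings back abundant IgG while faint IgM can stay hidden. I cannot assume that rabbits behave alike, especially as laboratories report mixed results.

I will split early, peak and pre-immune sera, give one set 30 minutes at 56°C, and compare twofold dilutions from 1:20 to 1:160 for each isotype. Every condition gets its own pre-immune cutoff. If heating lifts weak sera further clear of the negatives, I will use it throughout, probably at 1:20. Otherwise I will omit it.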